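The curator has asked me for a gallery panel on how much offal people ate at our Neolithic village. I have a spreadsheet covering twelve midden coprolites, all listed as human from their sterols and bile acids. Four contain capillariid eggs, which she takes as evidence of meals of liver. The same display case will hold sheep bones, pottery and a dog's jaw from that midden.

Before I write "people ate liver", I need to know whose meals these were. That jaw puts dogs in the village, and human-looking lipids can occur in droppings full of dog DNA. Nobody knows how often, but just four misattributions could supply our whole story.

I'll request host DNA on all twelve, with the egg-bearing ones first. The lab needs about 0.25 g from inside each and 2–4 million shotgun reads. I want deduplicated reads of 24 bases or more, assigned by lowest common ancestor against a broad database covering dog, human and livestock.

Then I'll set both counts, and dog/(dog + human), beside those from blanks, midden soil and securely attributed coprolites, since I have no validated threshold. I must also look for short fragments and terminal C-to-T damage, and weigh dog meat or contamination as sources.

Anything dominated by dog gets recorded as conflicting and possibly canine, and leaves my tally. If the DNA fails, the panel can say only that a person or a dog ate animal tissue.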